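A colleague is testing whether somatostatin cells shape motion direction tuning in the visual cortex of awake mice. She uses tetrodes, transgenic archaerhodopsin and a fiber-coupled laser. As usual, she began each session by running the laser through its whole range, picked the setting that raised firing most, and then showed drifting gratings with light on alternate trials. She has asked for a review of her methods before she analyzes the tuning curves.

Mapping the whole power range and taking the largest effect is common practice, but it assumes that cortex recovers from every exposure. Awake cortex needs inhibition to stabilize recurrent excitation. Removing too much can abolish sensory responses and leave irreversible bursting. Alternating trials would then compare two conditions in an altered circuit, possibly concealing the cells' normal role.

Her sessions may still be sound. The lasting change is an unquantified observation from one lab using halorhodopsin in auditory cortex, and experience with bright light is mixed. With transgenic archaerhodopsin, several milliwatts can raise firing only moderately. She must judge by activity, and her search for the largest increase is the reason to check.

For existing sessions, she should compare light-off activity with anything recorded before the first pulse. If it changed persistently, or no such record exists, a null remains unresolved. New sessions, ideally in unexposed mice, should run as follows.

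1. Record spontaneous firing and grating responses before using the laser. Look for sustained activity, since bleeding, drilling heat and repeated penetrations can also produce sparse bursts.
2. With the screen blank, deliver brief pulses, beginning dim. Stop at the first clear firing increase and keep that power.
3. Compute 100 × (on − off)/off for spontaneous population firing. Use 25–100% as a provisional range, to be recalibrated for this opsin and area.
4. Interleave conditions, provisionally lighting from 500 ms before each grating until 300 ms after it.
5. Subtract each condition's own 200 ms prestimulus baseline and set negative responses to zero. Compare |A − B|/(A + B), where A and B are responses to opposite directions.
6. Recheck light-off rates, burstiness and grating responses after calibration and at the end, against step 1.

The stopping rule and the final comparison matter most. Even with both satisfied, unchanged tuning under partial suppression would not prove these cells irrelevant.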